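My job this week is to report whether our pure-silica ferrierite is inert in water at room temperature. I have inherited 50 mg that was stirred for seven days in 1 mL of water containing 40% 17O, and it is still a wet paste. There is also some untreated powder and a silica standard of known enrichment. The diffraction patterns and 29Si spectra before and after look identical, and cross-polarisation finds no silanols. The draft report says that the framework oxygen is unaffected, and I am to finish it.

Signing off now would confuse an intact structure with unchanged atoms. Si–O–Si bonds can break and re-form with oxygen from water, leaving those measurements looking the same. Undetectable silanols do not rule this out, so I need to measure the oxygen itself.

For FER after a week, I should expect roughly a tenth to have exchanged, although preparations may differ. That would mean about 4% 17O, around a hundred times natural abundance.

First I will dry the paste at 80 °C, since the enriched liquid would swamp the spectrum. Then I will compare its short-flip-angle 17O MAS intensity per milligram with the standard's to obtain the enrichment, x. The water is in excess, so the exchanged fraction is f = (x − 0.0004)/(0.40 − 0.0004). I must allow several percentage points of uncertainty, which matters for a value this small.

Triple-quantum MAS excludes mobile water and will show whether the label is in Si–O–Si sites. The report will treat structural stability and oxygen exchange separately, and will make no claim about humid air.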